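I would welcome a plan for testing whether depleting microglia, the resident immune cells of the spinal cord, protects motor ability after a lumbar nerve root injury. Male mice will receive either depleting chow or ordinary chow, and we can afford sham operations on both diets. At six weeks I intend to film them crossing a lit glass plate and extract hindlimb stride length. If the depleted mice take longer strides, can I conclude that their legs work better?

Most people would compare mean strides and declare the longer ones better. That gives the wrong ranking in female mice after 12 weeks of cervical cord compression, where Mir21 knockouts stride shorter than wild types but swim faster and stay longer on a rotating rod. Whether root injury in males behaves this way is unsettled. If it does, you could credit the wrong diet.

Above all, add a swim to the endpoint. Film all four groups in water at 25–30°C and calculate speed from continuous swims without wall contact. Compare strides at matched walking speed.

Measure touch sensitivity too. After an hour of acclimatization, touch each paw ten times with a 0.4 g von Frey filament and count withdrawals. Do this before surgery as well, excluding mice with more than two withdrawals then from the sensitivity analysis.

If walking and swimming rank the diets alike, keep using gait. If they disagree and the shams show the same stride difference, treat it as a baseline difference and compare each diet with its own shams.

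If they disagree only after injury, the first thing to try is repeating gait and filament tests with a non-sedating analgesic and with vehicle. A stride gap that closes only with analgesic supports guarding against pain. One that persists while withdrawals fall is probably not due to paw sensitivity, though pain elsewhere could be involved. If neither changes, the test is inconclusive.

To support a capacity claim further, train the mice on the rod at low speed for 30 minutes daily over five days at the endpoint. Average three runs accelerating from 3.5 to 35 rpm, capped at 500 seconds.

"So is pain what shortens the knockouts' steps, and does your plan rely on that?"

Pain is a candidate, since they have heightened sensory responses, but they might simply walk differently regardless of injury. The swim can reveal a disagreement either way. Book it, and report the two results separately if they conflict.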